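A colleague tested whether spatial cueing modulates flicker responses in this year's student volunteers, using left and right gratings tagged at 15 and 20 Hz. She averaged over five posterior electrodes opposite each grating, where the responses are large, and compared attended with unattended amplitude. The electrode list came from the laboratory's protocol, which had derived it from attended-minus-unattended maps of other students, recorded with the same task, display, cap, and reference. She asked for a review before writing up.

Most people would start with a paired comparison at contralateral posterior electrodes, just as she did, and here that is the right analysis.

The choice goes wrong when response strength is its only justification. An attention effect can appear ipsilateral to the grating even while the response is largest contralaterally, so electrodes picked for their strength can miss it, even if conditions were pooled to pick them. With no prior knowledge of the effect's location, I would have requested a cluster-based permutation test over the whole scalp.

Her list, however, was derived from maps of the attention difference itself. Those maps came from different people under matching conditions, so they are both independent and comparable. The fact that these electrodes also carry large responses does no harm.

She should keep the predefined region, average within it for each volunteer and condition, and run the paired tests with correction for the two tags. Her methods section should state how the list was obtained. No new electrode search is needed.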